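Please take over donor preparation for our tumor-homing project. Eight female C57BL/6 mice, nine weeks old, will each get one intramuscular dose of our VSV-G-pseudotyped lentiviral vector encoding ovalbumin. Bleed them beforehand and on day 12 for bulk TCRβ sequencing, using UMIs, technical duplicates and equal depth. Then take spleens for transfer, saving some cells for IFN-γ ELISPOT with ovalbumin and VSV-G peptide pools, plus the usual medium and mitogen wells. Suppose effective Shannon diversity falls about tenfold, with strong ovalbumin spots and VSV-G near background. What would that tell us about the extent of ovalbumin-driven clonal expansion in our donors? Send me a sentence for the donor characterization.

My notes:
I could easily write that ovalbumin drove a massive expansion, but I need to see what connects the two measurements. Could the diversity drop be technical? Equal depth doesn't guarantee equal T-cell input from small bleeds, but UMI counts and duplicates should expose a bottleneck that large. Could it be redistribution? Early interferon can pull lymphocytes out of blood, though that should have settled by day 12. I would accept real expansion. Starting from a diverse naive repertoire, a tenfold fall in effective diversity probably puts something like a third or more of the molecules in expanded clones. It doesn't mean that any clone grew tenfold.

Whose clones are they, though? Strong ovalbumin spots show that responsive cells exist in the spleen. Even a thousand spots per million splenocytes would represent well under one percent of splenic T cells. ELISPOT undercounts, and blood differs from spleen, so that is compatible with ovalbumin explaining either most of the shift or rather little of it.

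The quiet VSV-G wells seem to exclude a vector response, but they only test the envelope. The particles also deliver Gag and Pol proteins, which can be presented without being encoded by the transfer genome. Depending on purification, the dose may carry human producer-cell proteins and bovine serum proteins too. None is represented in our pools, and we have no mice given an irrelevant vector. Sustained expression makes ovalbumin a plausible leading antigen, but I risk overstating how much of the transferred population could recognize the tumor.

I'm confident these assays cannot apportion the expansion, so I'll prepare the donors as planned and limit the claim. If the results come out that way, I'll send this sentence: "Immunized donors showed an approximately tenfold fall in blood TCRβ effective Shannon diversity, consistent with marked clonal expansion, and strong splenic IFN-γ responses to ovalbumin with VSV-G responses near background; the fraction of expansion attributable to ovalbumin was not determined."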